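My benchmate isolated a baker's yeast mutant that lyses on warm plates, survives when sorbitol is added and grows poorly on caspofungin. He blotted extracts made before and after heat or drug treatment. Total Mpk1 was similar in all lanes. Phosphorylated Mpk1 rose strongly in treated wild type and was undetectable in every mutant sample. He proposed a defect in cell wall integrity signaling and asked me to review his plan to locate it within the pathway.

Mpk1 is present but stays unphosphorylated under stresses that activate it in wild type. Excess turgor from retained glycerol becomes a concern when lysis accompanies constantly active Mpk1, showing that a working pathway is responding to stress. This mutant cannot mount that response, so his signaling interpretation is the right starting point, and glycerol tests are unnecessary here. He should introduce activated PKC1 and BCK1 alleles separately, alongside empty vector, and score growth and Mpk1 phosphorylation. Restored phosphorylation would suggest a defect at or above the activated step.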